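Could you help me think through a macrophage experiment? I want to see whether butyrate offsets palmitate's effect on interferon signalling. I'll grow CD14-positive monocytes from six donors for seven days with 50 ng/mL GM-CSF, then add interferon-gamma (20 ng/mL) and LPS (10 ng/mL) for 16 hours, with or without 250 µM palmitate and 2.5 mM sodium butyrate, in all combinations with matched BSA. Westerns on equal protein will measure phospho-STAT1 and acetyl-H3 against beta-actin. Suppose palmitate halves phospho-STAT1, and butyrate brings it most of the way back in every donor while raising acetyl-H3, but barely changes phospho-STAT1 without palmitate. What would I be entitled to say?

Millimolar butyrate is a standard deacetylase inhibitor treatment, and its reputation for killing cells comes largely from proliferating tumour lines, in which it causes cycle arrest and apoptosis. Seven-day GM-CSF macrophages are differentiated, largely non-dividing and comparatively resistant, so 2.5 mM for 16 hours is likely to be tolerated. For selective survival to turn a halved signal into a nearly normal one, butyrate would have to remove something like half the cells, specifically the poor responders, in every donor. That should show as obvious detachment and reduced protein yield. General toxicity would more likely lower phospho-STAT1, including without palmitate, where it barely changes. Toxicity is therefore an unlikely explanation, and a viability reading in the combined treatment would document that.

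Reading phospho-STAT1 against actin as a measure of phosphorylation relies on a different property, a constant STAT1 pool. That holds well for stimulations lasting minutes, but interferon-gamma induces STAT1 itself over 16 hours, and a twofold difference in abundance is plausible. This leaves the measured amount of activated STAT1 valid, while leaving open whether the treatments alter its production or its phosphorylation. A total STAT1 blot on the same lysates would separate these.

The supported statement is that, in GM-CSF-derived human macrophages stimulated with interferon-gamma and LPS, butyrate largely offsets the palmitate-induced fall in phospho-STAT1 at 16 hours, consistently across six donors. Its small effect without palmitate argues for a real interaction rather than a general boost. The rise in acetyl-H3 is consistent with deacetylase inhibition at this dose, but does not show that this causes the rescue, since butyrate is also a fuel and a receptor ligand. That further claim would need support from an unrelated deacetylase inhibitor, and a claim of restored interferon function would need a downstream readout such as CXCL10.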